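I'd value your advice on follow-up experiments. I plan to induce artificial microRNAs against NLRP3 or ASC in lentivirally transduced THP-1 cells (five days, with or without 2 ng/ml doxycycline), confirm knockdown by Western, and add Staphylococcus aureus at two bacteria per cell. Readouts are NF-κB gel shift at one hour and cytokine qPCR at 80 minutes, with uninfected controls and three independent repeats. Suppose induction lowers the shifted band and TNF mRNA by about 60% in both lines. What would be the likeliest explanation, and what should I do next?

Let's imagine that the Westerns and uninfected controls look fine, yet we wrongly credit NLRP3 and ASC. What else do both induced lines share? The first thing is doxycycline, which can inhibit S. aureus and dampen inflammation. But 2 ng/ml is roughly fifty times or more below typical inhibitory concentrations for susceptible strains, and about a thousand times below the usual anti-inflammatory range. Early signaling also relies largely on bacterial components that are already present. A 60% drop from the drug itself is very unlikely.

The second is five days of artificial microRNA expression, which could burden the cells or silence unintended targets. Two different sequences are unlikely to share an off-target, and microRNA scaffolds generally place a modest load on the processing machinery. Matching effects from knocking down two partner proteins favor a real contribution.

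We could still misread the mechanism. NLRP3 and ASC might support NF-κB through caspase-1 and released IL-1β, or independently of that loop. For feedback to explain the result, it would have to supply over half the NF-κB activity within an hour. Unprimed THP-1 cells hold little pro-IL-1β, so that seems less likely at two bacteria per cell, although these readouts don't test it directly.

The likeliest explanation is that NLRP3 and ASC really contribute to early NF-κB activation and TNF induction, probably without needing IL-1 feedback. Next we should infect with IL-1 receptor antagonist or a caspase-1 inhibitor present and measure early IL-1β release. If blockade spares the early response while knockdown still lowers it, we have evidence for a role independent of caspase-1 activity and IL-1. We can confirm specificity by rescue with microRNA-resistant constructs, alongside an induced non-targeting line. Then we can compare Pam3CSK4 and TNF stimulation, and measure bacterial uptake and IκBα degradation, to locate the affected step.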